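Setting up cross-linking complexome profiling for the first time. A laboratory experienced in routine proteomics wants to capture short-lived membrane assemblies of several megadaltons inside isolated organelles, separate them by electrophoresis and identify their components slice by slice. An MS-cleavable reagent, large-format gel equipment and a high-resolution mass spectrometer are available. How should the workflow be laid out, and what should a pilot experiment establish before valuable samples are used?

Cross-link the intact organelles, quench, solubilise, clear, separate on a gradient gel, then slice and digest. The pilot's main job is to find a dose and detergent that keep your assemblies both stable and extractable.

Use fresh organelles at about 1 mg/ml in isotonic, amine-free buffer. For DSSO or DSBU, test 0, 0.1, 0.25, 0.5, 1 and 2 mM for 15 to 30 minutes at room temperature, quenching with 50 mM Tris. Compare digitonin at 4 to 6 g per g protein, dodecyl maltoside at 1 to 2 g per g and 1% SDS, and clear at 20,000 g for 15 minutes.

Cross-linked chloroplasts resist mild detergents, so for them start with 1 mM DSBU for two hours, then SDS, letting the links hold assemblies together. Other organelles may differ. With SDS, check that large species depend on cross-linking and that known subunits cluster.

At every dose, measure protein and a known membrane target in the total, supernatant and pellet, because unextracted material disappears before reaching the gel. Choose the detergent by MS signal in your mass range, and the lowest dose that preserves a known labile assembly without much pellet loss, smearing or retention in the wells.

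Run 100 to 200 µg per lane on a cold 3 to 12% blue native gel, switching to large-pore or agarose composite gels if the targets barely enter. For SDS extracts, use a large-pore gel with 0.1% SDS in the cathode buffer and no Coomassie. Cut 48 to 60 slices, acquire by DIA and calibrate mass against known membrane complexes, treating masses in SDS as apparent. Identifying cross-linked peptides usually needs pooled slices, enrichment and separate DDA runs.

Before committing valuable samples, confirm reproducible profiles and comparable extraction across your biological conditions. Then plan three biological replicates with untreated controls, and freeze every pellet.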